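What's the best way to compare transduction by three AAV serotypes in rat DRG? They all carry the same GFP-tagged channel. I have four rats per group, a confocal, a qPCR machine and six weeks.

I'd compare the percentage of neurons containing transgene RNA by RNAscope or HCR, with qPCR as a second measure. Tagged channels can be too dim in DRG to count reliably even with anti-GFP, so fluorescence alone could make all three serotypes look poor.

Titre the stocks side by side and inject equal doses this week, typically around 10^11 genomes in 10 to 20 µl intrathecally, or about 2 µl per ganglion directly. Order probes now, including positive and negative controls, and harvest at four weeks, leaving two for analysis. Add one or two uninjected rats, which also let you practise the protocol while waiting.

Fix L4 and L5 from one side for sections, and freeze the other side for qPCR, injecting bilaterally if you go direct. Probe for GFP and a neuronal marker, with an RNase control because vector DNA can hybridise. Using fixed confocal settings and a cutoff of the mean plus two standard deviations of background in negative-probe sections, count at least 300 nucleated neurons per rat, blind. Record diameters too, since serotypes can favour different cell sizes.

By qPCR, measure vector genomes per diploid genome for delivery, and DNase-treated RNA with no-RT controls for expression. This is your fallback ranking, although it includes glia. Your promoter, dose and route may give enough protein for anti-GFP, which is cheaper and confirms protein. Count that way only if trial sections from each serotype give crisp cells and agree with hybridisation on neighbouring sections, since a few bright cells can hide many dim ones.

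Treat each rat as one replicate and plot them all, as four per group will reveal only large differences.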